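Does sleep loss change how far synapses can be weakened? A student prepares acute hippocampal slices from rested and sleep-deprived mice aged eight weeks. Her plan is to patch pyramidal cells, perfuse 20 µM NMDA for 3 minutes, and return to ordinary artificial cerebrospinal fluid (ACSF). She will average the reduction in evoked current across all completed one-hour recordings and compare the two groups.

**1. What would a quick comparison of those averages get wrong?**

It would treat completed recordings as representative. Even this brief dose can depolarize some neurons irreversibly when followed only by ACSF, probably because NMDA remains in the tissue while magnesium block is relieved. If sleep loss changes which cells survive, selection could masquerade as altered plasticity.

**2. How should she change the experiment?**

She should terminate NMDA action with 100 µM APV, a receptor antagonist, for 5 minutes and then resume ACSF. The APV line must be primed and timed to take over exactly when NMDA delivery stops. Her ACSF should contain 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Long-term depression still occurs because induction precedes the block.

**3. How will she know that it worked?**

Cells should fire for a few minutes, settle near their original resting potential, and, in rested mice, show more depression than time-matched cells given APV alone. How often plain washout fails is unknown, as is the size of the protection, so she should count unrecovered cells in every group.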